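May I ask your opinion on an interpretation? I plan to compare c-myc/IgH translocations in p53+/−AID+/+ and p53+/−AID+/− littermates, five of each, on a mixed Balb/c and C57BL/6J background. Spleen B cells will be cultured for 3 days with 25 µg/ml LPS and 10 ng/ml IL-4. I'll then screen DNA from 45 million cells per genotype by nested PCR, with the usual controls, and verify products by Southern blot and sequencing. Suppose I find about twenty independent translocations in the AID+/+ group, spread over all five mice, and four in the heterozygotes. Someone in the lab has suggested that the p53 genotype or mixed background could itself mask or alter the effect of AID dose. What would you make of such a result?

My first thought is about what this assay needs from the cells. It was established in activated mouse B cells, and relies on AID-induced breaks, survival of the rearranged cells and intact primer sites. LPS and IL-4 supply the activation here, and reduced p53 helps rare translocations persist.

Could p53 heterozygosity create the difference? Both groups share it, so it may change the overall yield, but it gives neither an advantage independent of AID. Losing the remaining allele in a rare cell could hardly generate many independent junctions across five mice in three days. It might alter the size of the AID effect relative to wild-type mice, but masking is hardly a problem when a difference has appeared.

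The mixed background deserves a little more thought, because strain alleles could affect repair, activation or primer binding. However, Myc, Igh and Trp53 lie on different chromosomes from the AID gene, so among littermates their strain variants should segregate independently of it. A chance imbalance would have to be strong enough to give a fivefold difference, and events in all five AID+/+ mice argue against one unusually susceptible animal. A modifier linked to the AID knockout remains possible, but is much less likely than an effect of halving the dose of the enzyme that initiates these breaks.

I would read the result as good evidence that losing one AID copy reduces c-myc/IgH translocations in these cells. The frequencies are about 4.4 and 0.9 per ten million cells, and sequencing establishes that the events are real and independent. With only four events in the heterozygotes, the fivefold estimate is loose, compatible with roughly twofold to twentyfold, so I would not claim that the response is more than proportional to dose. I would report AID haploinsufficiency for translocation in stimulated p53+/− B cells, and your colleague's concern would not change that conclusion.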